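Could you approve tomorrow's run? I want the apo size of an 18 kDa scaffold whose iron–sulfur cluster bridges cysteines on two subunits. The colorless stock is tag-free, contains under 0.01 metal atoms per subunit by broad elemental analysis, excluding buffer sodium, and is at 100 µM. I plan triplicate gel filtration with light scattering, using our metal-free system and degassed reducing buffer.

You are treating a sample as empty because you haven't loaded it, which misleads whenever the preparation supplies its own substitute. Scaffolds like yours can purify as colorless dimers, probably because a stray metal joins the cysteines that would hold the cluster.

That requires about one metal atom per dimer, or 0.5 per subunit. Your stock has under 0.01, enough to pair at most 2% of the protein, and your system adds none. The reducing buffer also takes care of disulfides.

Go ahead with the three injections. Calculate the mass across the main peak, divide by 18 kDa, and report that as the apo state at the concentration measured.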